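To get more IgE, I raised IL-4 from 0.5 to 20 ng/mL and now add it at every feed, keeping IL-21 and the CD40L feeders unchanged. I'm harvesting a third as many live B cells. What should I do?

Go back to 0.5 ng/mL IL-4, given only at seeding, and replenish just IL-21. Raising the dose fortyfold and replenishing it probably cost you the yield. With CD40L feeders and IL-21, IL-4 drives IgE switching but can reduce survival and expansion even at 1 ng/mL. High CD40L expression can worsen this, so try plentiful dimmer feeders if you have them. Also check how the cells are being lost.

- They may be expanding less, since strong, sustained IL-4 can dampen the IL-21-driven plasmablast response. Expect good viability with fewer divisions.
- They may be growing early and then dying. If counts peak and fall even with less IL-4, split to stay below about a million cells per mL, or harvest two days earlier.
- If the feeding routine also changed, you could be aspirating cells. Use gentle half-medium changes.

The best dose depends on your feeders. With one donor, compare 0, 0.1, 0.5, 2, 5 and 20 ng/mL, each given once or at every feed, in triplicate. Keep IL-21, feeders and medium changes identical. Label with CellTrace Violet and count live CD19+ cells with beads on day 4, day 7 and at harvest.

Choose by absolute IgE+ cell number or secreted IgE per well, since your smaller harvest might already contain more IgE. An ELISA on any saved supernatants would tell you now. For flow, acid wash and then stain intracellularly, because IL-4 induces CD23, which captures IgE on unswitched cells.

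If no dose gives both yield and switching, expand with IL-21 as the only cytokine for four days before adding IL-4, or seed more wells.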